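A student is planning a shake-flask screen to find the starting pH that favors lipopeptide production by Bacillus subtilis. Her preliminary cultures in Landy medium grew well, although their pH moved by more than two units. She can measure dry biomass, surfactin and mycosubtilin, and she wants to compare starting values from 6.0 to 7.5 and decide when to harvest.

1. She should buffer the whole series with 100 mM MOPS alone. Why does this matter most?

Matching buffers to pKa would put MES in the acidic flasks. At 100 mM, MES can reduce titers to a small fraction of those in MOPS, making a good pH appear bad. A blend could spread that effect everywhere. Support for this is limited, so she can verify it by comparing the buffers at pH 6.5.

2. What does she give up?

She loses some pH stability. Capacity equals 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). With a pKa of 7.2, her MOPS supplies about 32 mM per pH unit at 6.5, but only 13 at 6.0. Holding 6.0 calls for a controlled reactor.

3. When should she sample?

She should measure pH, biomass and both products twice daily for three days, or longer if titers keep rising. A single 48-hour sample can miss both the mycosubtilin peak and late surfactin.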